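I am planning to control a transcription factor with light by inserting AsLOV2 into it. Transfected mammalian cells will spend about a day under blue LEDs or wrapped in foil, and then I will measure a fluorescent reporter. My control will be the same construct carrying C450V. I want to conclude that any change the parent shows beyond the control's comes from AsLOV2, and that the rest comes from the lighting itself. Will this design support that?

The detail that matters is a whole day of light on a mutant that I am assuming cannot respond. With AsLOV2 inserted into Gal4-VP64 in HEK293T-derived cells, overnight blue light can change C450V's output roughly twentyfold. The lit mimic I532E/A536E responds about as much, while another dark mimic, Q513L, stays flat. Light may still alter C450V's conformation without the cysteine-flavin adduct, but I don't need to settle that. If my control moves, I could blame the lamps for something that depends on AsLOV2, so the plan cannot yet support my conclusion.

Results with these mutants differ between labs, which makes this a risk to check in my own protein.

First, I will make Q513L alongside C450V, using full-length phototropin numbering, and include the transcription factor without AsLOV2. I would add I532E/A536E only if I needed a lit mimic.

Second, I will run them all beside the parent, in darkness and at the intensity and duration of the real experiment. I will keep the reporter below saturation and subtract autofluorescence.

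Third, I will ask two things of each dark mimic. Its dark/light ratio must be near one, and its absolute output must match the parent's in darkness. Q513L has to meet both conditions too, since a dead protein also gives a flat response. If my switch is off in darkness, I will confirm that the mutant is expressed.

Fourth, I will look at the protein without AsLOV2. If it responds, light is affecting my assay independently of the domain. If it stays flat while a mutant responds, that mutant is unsuitable, whether the cause is switching or damage from excited flavin.

I will use whichever mutant holds the parent's dark level on both plates. If neither does, I will describe neither as locked.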